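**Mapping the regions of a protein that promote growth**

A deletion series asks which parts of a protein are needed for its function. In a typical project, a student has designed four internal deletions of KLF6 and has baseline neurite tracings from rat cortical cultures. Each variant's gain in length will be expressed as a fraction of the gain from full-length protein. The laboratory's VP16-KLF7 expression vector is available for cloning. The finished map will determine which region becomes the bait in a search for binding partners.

Build the full-length reference and every deletion as untagged proteins, each ending in a stop codon. Every fraction on the map depends on that reference. Borrowing the 2A-mCherry format that suits VP16-KLF7 can shrink KLF6's effect to roughly a third, leaving too little range to distinguish essential regions from dispensable ones.

To identify transfected neurons, add a separate EGFP plasmid as one fifth of a fixed DNA total. The other four fifths are the CMV test plasmid or a matching EBFP control. Check co-expression with an antibody that recognizes every variant, adjusting the proportions if needed.

Culture postnatal day 7 neurons for two to three days, then trace βIII-tubulin in no fewer than 200 green cells per construct. Using culture means from at least three litters, score each deletion as (variant − control)/(full-length − control).

The 2A loss is unexplained and its size is approximate. Anyone preferring a linked reporter should first score linked full-length KLF6 as though it were another variant, and proceed only if it scores near one.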